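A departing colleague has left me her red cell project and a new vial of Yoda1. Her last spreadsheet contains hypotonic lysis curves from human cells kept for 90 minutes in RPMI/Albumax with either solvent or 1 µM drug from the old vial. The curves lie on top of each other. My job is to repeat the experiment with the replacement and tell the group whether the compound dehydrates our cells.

Before blaming the old vial, I need to lengthen the incubation. Perfectly good Yoda1 should look inactive at 90 minutes here. Overlap lasts around 3 hours in this medium, and detectable dehydration takes about 6, so a straight repeat would settle nothing.

First I will test both vials at 1 µM in saline (149 mM NaCl, 4 mM KCl, 2 mM CaCl₂, 2 mM HEPES, pH 7.4), where 30 minutes is sufficient. Failure there would give me a real reason to question the compound or my technique.

Then I will follow cultures at 37 °C, taking drug and solvent samples from about four donors at half an hour and at 3, 6 and 24 hours. From sigmoid fits I will extract the tonicity for half-maximal lysis and compute ΔC50 = C50(drug) − C50(solvent). I am looking for negative values in the two late samples, backed by wet and dry pellet weights.

Little work underpins the six-hour figure, so I will fill in intermediate times once I have bracketed our own onset.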